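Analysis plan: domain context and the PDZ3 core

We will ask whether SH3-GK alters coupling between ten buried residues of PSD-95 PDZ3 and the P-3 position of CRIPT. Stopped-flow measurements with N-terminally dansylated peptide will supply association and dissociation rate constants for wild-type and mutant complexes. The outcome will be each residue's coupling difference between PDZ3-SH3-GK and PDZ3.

Every cycle will be measured in both constructs with CRIPT's last six and last fifteen residues. The shorter peptide alone could exaggerate general rewiring: it gives largely opposite signs between constructs, whereas the longer gives weaker, more similar maps. This design will leave open whether added residues or dye position accounts for that change.

We will calculate multidomain minus isolated couplings separately by length, propagate errors and replicate several complete cycles. Differences persisting beyond error at both lengths will be attributed to SH3-GK for these ligands. Those confined to one will be reported as peptide-specific.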